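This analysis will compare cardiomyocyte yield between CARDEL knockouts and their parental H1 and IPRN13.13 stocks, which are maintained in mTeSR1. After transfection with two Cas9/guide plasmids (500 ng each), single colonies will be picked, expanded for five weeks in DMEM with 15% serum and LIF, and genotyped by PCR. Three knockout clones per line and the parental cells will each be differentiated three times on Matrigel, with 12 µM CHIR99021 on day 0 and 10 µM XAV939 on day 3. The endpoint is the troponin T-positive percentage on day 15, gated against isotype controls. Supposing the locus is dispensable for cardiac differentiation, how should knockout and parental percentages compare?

Reading a difference as an effect of CARDEL requires both groups to enter differentiation as comparable pluripotent cells. Editing and cloning can occasionally produce an abnormal clone, but three clones in each of two backgrounds would usually expose that as an outlier. The expansion medium is a much larger problem, because it affects every knockout clone and neither parental stock.

Serum with LIF maintains mouse embryonic stem cells. Conventional human pluripotent cells depend on FGF2 and TGF-beta/activin signalling, which mTeSR1 supports and LIF cannot replace. Over five weeks, the picked colonies will differentiate or die, and the survivors will have largely lost OCT4 and NANOG. They could still genotype as perfect knockouts. The CHIR99021 and XAV939 sequence needs pluripotent starting cells, so it will produce few cardiomyocytes from these cultures. Repeated differentiations will simply reproduce the deficit, and isotype gating will not reveal its cause.

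The clones should therefore be rederived and expanded in mTeSR1 on Matrigel, with a ROCK inhibitor at single-cell steps, alongside mock-edited clones. Pluripotency markers and karyotype should be checked before day 0. Only then would a dispensable locus be expected to give similar yields.

As planned, the knockouts will give far lower troponin T-positive percentages than the parental cells, probably near background, even if CARDEL has no role in cardiac differentiation.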